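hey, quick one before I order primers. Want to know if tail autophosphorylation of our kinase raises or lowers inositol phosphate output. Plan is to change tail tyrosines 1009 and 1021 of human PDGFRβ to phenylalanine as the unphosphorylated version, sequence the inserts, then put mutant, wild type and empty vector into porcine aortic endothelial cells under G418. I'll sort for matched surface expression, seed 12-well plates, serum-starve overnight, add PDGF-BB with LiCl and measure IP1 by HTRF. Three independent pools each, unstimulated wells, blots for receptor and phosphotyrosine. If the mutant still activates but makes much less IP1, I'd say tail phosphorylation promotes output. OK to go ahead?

The first thing to ask is whether phenylalanine fairly represents an unphosphorylated tyrosine here. It also lacks the hydroxyl, which can mislead when that group holds a structure together or participates in catalysis. But 1009 and 1021 are tail docking sites, outside the activation loop. Phosphorylated 1021 is the main site for recruiting PLCγ, while 1009 contributes and also binds SHP2. Because those SH2 interactions depend on the phosphate, phenylalanine is a reasonable substitute.

We could still lose output because the mutant never reaches the surface or has a weak kinase. Sorting addresses the first, and the receptor and phosphotyrosine blots address the second, allowing for some signal loss from removing two sites. Endogenous receptors could answer PDGF-BB, but the usual porcine aortic endothelial line has little or no PDGF receptor, and empty vector tests that directly. Independent pools make an integration accident unlikely.

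From the receptor, we go through PLCγ to IP3, which is either dephosphorylated toward IP1 or diverted through IP4. Much of that diverted material also returns to IP1, and lithium slows its final conversion to inositol. Some signal will remain in other intermediates, but both receptors feed the same cellular machinery, so that is unlikely to create a large false difference. Unstimulated wells reveal any difference in basal accumulation. Losing SHP2 recruitment or changing receptor turnover could contribute to the result, but those would still be consequences of tail phosphorylation, and we are not claiming that one partner explains everything.

I would order the primers and go ahead as planned. If the mutant activates comparably but makes much less PDGF-induced IP1, I would be quite confident that phosphorylation at these sites promotes output, with only a small risk that the substitutions themselves explain it. That conclusion applies to the pair of tyrosines together.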